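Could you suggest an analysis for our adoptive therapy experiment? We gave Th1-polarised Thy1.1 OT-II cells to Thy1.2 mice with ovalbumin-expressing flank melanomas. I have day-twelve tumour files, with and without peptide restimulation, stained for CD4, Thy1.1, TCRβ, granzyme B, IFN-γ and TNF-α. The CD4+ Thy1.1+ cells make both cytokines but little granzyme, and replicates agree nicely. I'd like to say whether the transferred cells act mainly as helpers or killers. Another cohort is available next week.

Regate before choosing either description. Activated donors facing persistent antigen can yield a sizeable CD4-negative population with more granzyme and less cytokine co-production. Your gate would discard those cells from every replicate, making the response look smaller and more helper-like than it is.

Take all live Thy1.1-positive singlets as your denominator, using an untransferred tumour-bearing mouse to place the threshold. Within that population, find the CD4-negative share, f, from the tubes without peptide, because restimulation can reduce CD4 staining.

Present each readout for the whole population and both subsets. Overall granzyme positivity is (1 − f) × the frequency in CD4-positive donors + f × the frequency in CD4-negative donors. The supporting evidence covers just one transgenic specificity, so let your own f show how much this matters.

Next week, avoid CD4 beads, verify T-cell identity and sort both subsets. Incubate each for 16 hours, at ten effectors per target, with an equal mix of differently labelled MHC-II-positive targets bearing cognate or irrelevant peptide. Percent killing is 100 × (1 − R/R₀), where R and R₀ are the surviving cognate-to-irrelevant ratios with and without effectors.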